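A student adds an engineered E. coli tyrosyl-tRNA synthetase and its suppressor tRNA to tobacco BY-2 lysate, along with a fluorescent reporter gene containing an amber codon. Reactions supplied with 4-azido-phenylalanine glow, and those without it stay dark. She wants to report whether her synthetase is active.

**Does this result establish activity?**

No. BY-2 lysate can make reporter without the engineered enzyme, apparently because tobacco synthetases load the analogue onto the suppressor tRNA. Dead enzyme could give the same pattern.

**Which reaction should she add?**

She should omit only the synthetase, keeping the analogue and tRNA. Evidence for host charging is limited, so she must measure this signal in her own lysate.

**When can she credit her enzyme?**

She can when the complete reaction is reproducibly brighter than that control. Equal signals mean the enzyme could be either inactive or masked.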